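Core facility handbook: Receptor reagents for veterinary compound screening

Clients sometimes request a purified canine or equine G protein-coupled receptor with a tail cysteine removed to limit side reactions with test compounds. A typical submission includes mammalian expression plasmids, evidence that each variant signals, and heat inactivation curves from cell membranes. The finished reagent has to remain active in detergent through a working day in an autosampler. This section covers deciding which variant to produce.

Most people would first purify whichever variant withstands heat best in membranes. That can pick the wrong one, because removing a palmitoylated cysteine may do no visible harm until the receptor enters detergent. Conversely, a variant that looks fragile in membranes may nearly match wild type after purification. The first two steps matter most.

1. Make small preparations of wild type and all functional variants in the client's final detergent. Hold ligand and cholesteryl hemisuccinate concentrations constant, since both affect stability. Allow about 20 ng per G protein activation reaction.

2. Challenge the preparations at 40–42 °C, tuning the temperature to give measurable wild-type decay. Transfer samples to ice over time and compute A(t)/A(0), where A is activity minus background, to correct for unequal starting activity. Cross-check with a 1 °C per minute ramp. Let this ranking overrule the submitted curves.

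3. Map palmitate in wild type and variants, because sequence position and membrane behavior cannot assign it. Digest with trypsin, chymotrypsin or both, and search tandem mass spectra for cysteine carrying an additional 238.23 Da. Omit reduction and alkylation to protect the thioester. Treat nondetection as inconclusive, since acylation is labile and often incomplete.

4. Retain the acylated cysteine and replace a different one. When purified comparisons are unavailable, a mapped site is a safer guide than membrane melting temperature.

5. Leave N-terminal glycosylation intact, because losing it can compound the damage. Measure its contribution using PNGase F-treated and mock-treated portions of wild type and the acylation mutant.

6. Rehearse the full autosampler run at its actual temperature, because brief heating does not establish working lifetime. Include bacterially expressed receptor, if available, to gauge the cost of lacking both modifications.

These precautions rest on a single receptor, and substitution confounds palmitate loss with side-chain effects. For clients who will screen in membranes, rank in membranes.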